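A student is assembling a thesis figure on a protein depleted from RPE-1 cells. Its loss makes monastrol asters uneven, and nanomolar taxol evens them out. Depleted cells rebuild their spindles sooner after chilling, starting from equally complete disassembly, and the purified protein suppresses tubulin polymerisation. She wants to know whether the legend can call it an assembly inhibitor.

Losing either a promoter or an inhibitor may yield uneven, taxol-correctable asters. Hence direction is ambiguous whenever shape is the only evidence. The alternatives predict different things elsewhere, however. An inhibitor should reduce polymer in vitro, and its removal should hasten regrowth, whereas a promoter should do the reverse.

She has both measurements, and both indicate inhibition. It follows that she can write "assembly inhibitor", with the asters as support. Experience with aster shape varies among labs, so check it against independent assays in each system, as her figure already does.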